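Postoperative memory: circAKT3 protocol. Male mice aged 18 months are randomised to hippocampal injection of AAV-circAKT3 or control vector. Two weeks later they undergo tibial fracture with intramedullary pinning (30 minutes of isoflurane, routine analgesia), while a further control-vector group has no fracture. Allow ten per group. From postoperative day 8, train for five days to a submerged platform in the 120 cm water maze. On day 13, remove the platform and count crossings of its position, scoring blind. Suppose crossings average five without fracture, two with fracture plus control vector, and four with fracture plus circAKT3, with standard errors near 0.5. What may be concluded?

My first concern is that I am measuring memory by asking an old mouse to swim on a recently broken leg. A pinned tibia is still healing on days 8 to 13, and crossings depend on distance swum as well as on knowing where the platform was. Could that explain five falling to two? With search accuracy unchanged, the mice would have to cover roughly 60% less distance. Some slowing is plausible, but that much seems unlikely with a stabilised bone and water bearing the weight. The circAKT3 mice also have the same fracture and manage four crossings. Lameness could therefore inflate the deficit against unfractured mice, but probably does not account for it.

Could circAKT3 simply make mice swim more? To explain the whole benefit, it would have to roughly double their path length. A hippocampal vector might alter floating or wall-hugging, but it has no obvious route to mending a leg, and better spatial searching is the likelier explanation. I would check swim speed, time near the wall and the share of the path in the target quadrant from the same trials.

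The two fractured groups give me the cleanest comparison, since they share injection, anaesthesia, analgesia and injury. Their difference of two crossings has a standard error of about 0.7, which is reasonable evidence of a benefit. The remaining gap of one crossing is too uncertain to establish either full recovery or a residual deficit.

I would conclude that the surgical procedure, including its anaesthesia and analgesia, impairs probe performance in aged male mice, and that hippocampal circAKT3 given beforehand lessens that impairment. Better spatial learning or memory is the likeliest reading, provided the swim paths show comparable mobility. These counts do not separate learning from retention or identify a mechanism.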